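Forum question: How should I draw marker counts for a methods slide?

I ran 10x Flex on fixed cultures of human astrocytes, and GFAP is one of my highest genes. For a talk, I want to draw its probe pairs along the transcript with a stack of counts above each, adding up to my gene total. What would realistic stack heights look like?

Best answer: Each probe pair generates its own counts, which are then summed. Pairs can differ over a hundredfold, so similar stacks could badly mislead, and one might hold nearly everything. Use your raw probe matrix to calculate each probe's mean across real cells, zeros included. Draw each height as that mean divided by the sum of GFAP's probe means. If you also compare genes, consider dropping probes below 20% of their gene's best, averaging the rest per cell, and normalizing. That adjustment is unvalidated, so check it against default sums.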